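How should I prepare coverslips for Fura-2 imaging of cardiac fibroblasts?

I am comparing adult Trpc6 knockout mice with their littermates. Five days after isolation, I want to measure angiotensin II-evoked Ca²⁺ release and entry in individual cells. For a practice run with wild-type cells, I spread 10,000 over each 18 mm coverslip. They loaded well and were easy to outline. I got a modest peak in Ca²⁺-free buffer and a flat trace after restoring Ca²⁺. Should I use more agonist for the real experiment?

Change your plating first. Your coverslips start at about 40 cells/mm². Adult mouse cardiac fibroblasts grown sparsely on glass become myofibroblast-like within about five days. They express α-smooth muscle actin (α-SMA), release less Ca²⁺, and can show no measurable entry, leaving nothing for a knockout to reduce.

Aim for a local density above about 300 cells/mm². Density is the number of attached cells divided by the wetted area, πd²/4, so the same 10,000 cells give about 500 cells/mm² in a spot 5 mm across.

1. Pre-plate each heart's non-myocyte fraction in a 25 cm² flask with 10% serum, and change the medium after two hours.
2. After 24 hours, trypsinize for about three minutes, wash, count, and resuspend at 1,000 cells/µL.
3. Put 10 µL in the middle of a dry coverslip. This is the step that matters most, so keep the drop within about 6 mm across.
4. Let the cells attach for one to two hours in a humidified incubator without drying out, then gently add 1–2 mL of medium.
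5. Replace serum with 0.01% bovine serum albumin at least 24 hours before recording.
6. On day five, image inside the patch and avoid its rim. Where cells touch, draw a small region within each one.

Before comparing genotypes, count nuclei per area and stain a spare coverslip for α-SMA, which should be largely absent. Wild-type cells should give a brief peak with 100 nM angiotensin II in Ca²⁺-free solution, then a smaller, sustained rise in 2 mM Ca²⁺. Match density and culture age, because a knockout that merely grows slowly could appear to lack an entry channel.

The density target rests on limited evidence from cultures in medium 199, so run a density series if entry stays absent. The α-SMA link is only a correlation, and TGF-β can weaken responses even in dense patches.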